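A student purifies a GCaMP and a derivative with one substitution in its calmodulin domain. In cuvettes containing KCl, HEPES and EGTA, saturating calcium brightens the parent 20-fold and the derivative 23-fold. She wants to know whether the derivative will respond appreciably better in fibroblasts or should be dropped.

Most people would divide 23 by 20 and dismiss the gain. But each range is R = S/B, saturated over calcium-free fluorescence. Cytosol adds magnesium, which can multiply B by a severalfold factor M while leaving S unchanged. The range becomes R/M, so the derivative's advantage becomes (23/20) × Mparent/Mderivative. One substitution can change M greatly, so these factors need not cancel, and the gap could widen or reverse. She should remeasure S and B with 1 mM free Mg²⁺ before dropping either protein. Few sensors have been characterised this way, so she should confirm the ranking in fibroblasts.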